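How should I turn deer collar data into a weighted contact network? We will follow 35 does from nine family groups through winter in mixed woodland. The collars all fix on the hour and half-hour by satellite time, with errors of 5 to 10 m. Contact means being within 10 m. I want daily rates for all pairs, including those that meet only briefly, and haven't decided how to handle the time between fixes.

Best answer: People usually ask first about clock drift, but satellite timing and a shared schedule take care of that.

The harder part is that you need to fill gaps in individual records to answer a question about pairs, at a distance hardly larger than the measurement error. Fitting a record by itself nudges it towards its own most plausible course, with no regard for its neighbour. Two good fits can therefore give a poor account of the space between them.

For your does, a few metres of adjustment could carry relatives feeding side by side over the 10 m line. Deer from different families have few recorded contacts to forfeit, whereas relatives have plenty. That is the likely reason why interpolation can uncover rare links and yet weaken family ones. Taken alone, it could understate how much contact happens within families.

I would build the network twice, once from the raw fixes and once from continuous-time models predicted on a shared one-minute grid. Collapse the predicted contacts into half-hour windows before calculating daily rates, or the extra time steps will inflate them. Losses can outweigh gains even when a single close minute qualifies a window, since neighbouring predictions tend to share the same offset.

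Then go through the pairs individually, listing which appear, vanish, rise and fall, within families and between them. A rising average can hide vanished pairs. Inspect predicted distances at the times of raw contacts, and rerun with 5 and 15 m thresholds. Use the interpolated network to find brief encounters and their locations, and give raw rates alongside it wherever it erases contacts between relatives.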